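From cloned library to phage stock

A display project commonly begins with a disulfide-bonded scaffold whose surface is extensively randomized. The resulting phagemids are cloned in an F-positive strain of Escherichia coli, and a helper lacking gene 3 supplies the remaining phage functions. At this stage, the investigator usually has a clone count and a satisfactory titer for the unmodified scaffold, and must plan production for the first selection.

A yield forecast based on the unmodified scaffold may be too high by several orders of magnitude. Randomization can create proteins that harm the host, and in a superinfected culture their phagemids may spread to other cells through F pili.

The remedy is to divide the work between strains. An F-positive strain such as TG1 serves for cloning without helper, for titering and for recovering selected particles. Production takes place in an F-negative strain, such as DH5alpha, previously transformed with helper DNA. The purified plasmid pool is electroporated into these cells, which are grown overnight at 32°C under selection for both plasmids. Three transformants per clone preserve about 95% of an evenly distributed library, although this becomes demanding for very large pools. The transfer is repeated after each selection.

How widely the problem occurs is unknown, and reinfection has not been confirmed as its cause. Small superinfections of parent, library and mixed cultures reveal whether the library yields poorly and suppresses its neighbors. A library that already packages well requires no change.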